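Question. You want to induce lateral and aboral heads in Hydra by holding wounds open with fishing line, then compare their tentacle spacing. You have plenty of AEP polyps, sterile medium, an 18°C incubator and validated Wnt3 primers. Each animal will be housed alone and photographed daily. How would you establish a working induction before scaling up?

Model answer. Mistaking a bud for an induced head is the obvious worry, but daily photographs of isolated animals will reveal buds as they develop and detach.

The harder issue is that the quickest available test reports only the start of a long process. Whenever later steps can fail independently, such a test counts failures as successes. In neurons, a fluorescence signal from two associated fusion proteins persists at terminals after cutting the third has stopped transmitter release, probably because the pair still binds.

Here, Wnt3 induction could approve a protocol that leaves no extra tentacles to measure. Basel, 105 and AEP all upregulate Wnt genes after transverse impalement, but only Basel and 105 form ectopic heads.

I would therefore obtain Basel and remove head and foot just before threading. For lateral heads, I would leave the line across the mid-column for 12 hours. For aboral heads, I would thread lengthwise for 12 hours and then cut off the oral half, because a regenerating oral end suppresses them. I would scale up only after counting ectopic tentacles on day four.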